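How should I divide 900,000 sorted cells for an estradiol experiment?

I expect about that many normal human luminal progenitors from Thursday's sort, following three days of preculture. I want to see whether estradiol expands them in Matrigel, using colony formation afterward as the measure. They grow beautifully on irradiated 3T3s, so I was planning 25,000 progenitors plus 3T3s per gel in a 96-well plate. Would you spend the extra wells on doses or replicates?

Best answer: Spend the cells on denser wells, and save the 3T3s for the colony dishes. Fibroblasts in the gel lift progenitor frequency even in vehicle, shrinking what could be a doubling to a marginal difference. Densely seeded progenitors generally manage without them.

Assay some input cells, then put 50,000 on each 50 µL gel, using growth factor-reduced Matrigel and keeping everything phenol red-free. Allow a week in SF7 with 100 µg/mL bovine pituitary extract. For week two, drop the extract and run triplicates of ethanol, 10 nM estradiol, estradiol with 500 nM fulvestrant, and fulvestrant alone. Dissociate and compare colonies per epithelial cell plated.

Use leftover gels for expression. After 48 hours in 5% charcoal-stripped serum, give hormone or ethanol for 24 hours and measure PGR, GREB1, H19 and ESR1. Add a seven-day treatment sample if cells allow. PGR normally responds, but flat PGR and TFF1 cannot establish failure by themselves.

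Experience differs across labs and the evidence is slim, so check that your ethanol wells remain viable and near input frequency.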